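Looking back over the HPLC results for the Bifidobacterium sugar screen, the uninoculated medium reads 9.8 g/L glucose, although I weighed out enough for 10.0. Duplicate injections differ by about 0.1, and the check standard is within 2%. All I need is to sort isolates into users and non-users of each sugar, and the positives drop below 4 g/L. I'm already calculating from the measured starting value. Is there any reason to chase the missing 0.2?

No, carry on. A 2% shortfall is within your check standard's tolerance, and your positives drop by nearly 6 g/L or more. Calculating from the measured starting value already takes care of the offset.

Keep comparing each sugar with its own uninoculated control, and go ahead and sort the isolates. If any shows only a partial drop, give it a longer incubation before calling it, since it may be a slow user.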